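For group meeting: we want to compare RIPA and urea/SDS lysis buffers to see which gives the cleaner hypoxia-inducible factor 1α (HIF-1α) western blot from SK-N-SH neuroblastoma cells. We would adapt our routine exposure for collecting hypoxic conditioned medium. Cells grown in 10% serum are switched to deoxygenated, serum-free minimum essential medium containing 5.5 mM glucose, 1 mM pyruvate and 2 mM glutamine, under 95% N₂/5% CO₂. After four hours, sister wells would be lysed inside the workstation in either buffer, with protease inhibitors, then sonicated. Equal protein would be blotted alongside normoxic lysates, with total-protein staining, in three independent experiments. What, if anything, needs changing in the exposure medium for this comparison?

The comparison requires the exposure to produce enough HIF-1α, in healthy cells, for differences between the buffers to be visible. Low oxygen slows the protein's degradation, but accumulation also depends on continued translation, so the issue is whether this medium supports synthesis for four hours.

Energy supply is the first concern, because cells under nitrogen depend on glycolysis, and pyruvate and glutamine cannot substitute for glucose. At 5.5 mM, each millilitre holds 5.5 µmol of glucose. For illustration, a million cells in 2 mL, consuming a generous 1 µmol per hour, would use 4 of the 11 µmol available. Glucose exhaustion is therefore not expected. The corresponding lactic acid, about 4 mM, is within the buffering capacity of standard bicarbonate-containing minimum essential medium under 5% CO₂.

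Serum withdrawal could lower HIF-1α synthesis by reducing growth-factor signalling. However, the cells remain in 10% serum until the exposure, and they retain glucose, glutamine and essential amino acids throughout. Translation should continue over so short a period, and stabilization through inhibition of the oxygen-dependent prolyl hydroxylases does not require serum. Any reduction in signal would be shared by the sister wells. Omitting serum also avoids albumin carryover, which could distort protein loading and background.

Pyruvate might modestly affect basal HIF-1α, but it cannot restore hydroxylation when oxygen is lacking, and it is the same for both buffers. The normoxic lysates will show the baseline and help identify the induced band.

The remaining risks concern timing. Medium that releases dissolved oxygen slowly would shorten the effective exposure, but this medium is deoxygenated beforehand, and four hours allows ample accumulation of a protein that normally turns over in minutes. Reoxygenation could erase the signal just as quickly, but lysis inside the workstation prevents it. Protease inhibitors and sonication apply to both arms, and total-protein staining will reveal unequal loading if the buffers affect the protein assay differently.

The medium should thus support a clear HIF-1α signal without favouring either buffer. Nothing in it needs changing, and the comparison should go ahead as planned.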